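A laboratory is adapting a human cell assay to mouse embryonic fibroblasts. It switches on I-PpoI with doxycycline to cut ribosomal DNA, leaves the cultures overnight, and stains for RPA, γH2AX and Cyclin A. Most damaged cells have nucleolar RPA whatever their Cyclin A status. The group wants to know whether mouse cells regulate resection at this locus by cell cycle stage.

Start with what is measured. For each stage at time t, define

F(t) = RPA-positive damaged cells / all damaged cells.

Suppose S/G2 cells become positive around time a, and G1 cells around a later time b. The observed contrast is

D(t) = F(t) in S/G2 − F(t) in G1.

Before a, both fractions are low. Between a and b, D is large. Well after b, both can be high and D approaches zero. An overnight D near zero therefore fits either no regulation or a long G1 delay.

It follows that you must sample a series of times and make the primary comparison at the earliest one when both groups show comparable, clear γH2AX and S/G2 RPA exceeds the inactive-nuclease background. Verify that this RPA depends on CtIP.

With mRNA in human cells, a is under 2 hours and b is about 4. Those values rest on limited evidence, so locate the mouse window yourself, starting with 0, 1, 2, 4 and 6 hours and extending if induction is slow. Interpret late G1 signal separately. Persistent recutting and inherently slow resection could give identical curves.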